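When does your experiment really begin? Angiotensin II lowers lipoprotein lipase mRNA in cultured rat visceral fat collected midway through the light period, but seems inert in fat collected at lights-on, probably because a relay protein is then scarce.

Cereal breeders face something similar. A fluorescence test on freeze-thawed leaves predicts winter survival poorly just after cold hardening and better in late winter, possibly owing to intervening frosts. In each case, healthy tissue gives an answer that depends on when it is taken.

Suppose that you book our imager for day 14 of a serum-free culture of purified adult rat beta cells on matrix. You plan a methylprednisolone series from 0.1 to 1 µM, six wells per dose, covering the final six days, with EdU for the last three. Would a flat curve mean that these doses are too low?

Counting back from a booking leaves the cells' prior history to the calendar, and that history can govern their response. Culture age here takes the place of hour or season. Dosing would begin on day 8, so effective concentrations could all appear inadequate.

Unlike the leaves, these cells need an early start. By day 6 they can be viable but no longer proliferate in response to glucocorticoids, for reasons unknown, making a late negative uninformative. Keep your booking, but dose from day 1, or by day 3. Refresh medium and drug every three days, which sustains recruitment, and label on days 11–14.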